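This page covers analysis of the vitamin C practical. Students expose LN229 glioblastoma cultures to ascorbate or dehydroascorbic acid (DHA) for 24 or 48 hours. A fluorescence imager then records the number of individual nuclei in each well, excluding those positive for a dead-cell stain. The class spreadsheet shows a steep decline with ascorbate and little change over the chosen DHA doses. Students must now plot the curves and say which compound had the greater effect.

These data arise by identifying cells one at a time, so each living cell contributes one count regardless of its enzyme activity. A flat DHA curve is suspect when it comes from a whole-well esterase assay such as 4-methylumbelliferyl heptanoate, whose signal can hold steady while cell number falls. That situation calls for a protein stain and counts. Our imager already counts cells directly, so the ordinary analysis applies and no additional assay is needed.

1. Average the replicate wells for each dose, because the well is the unit that received the treatment.
2. Divide by the untreated mean from the same plate and multiply by 100. Controls keep growing, so each time point needs its own reference.
3. Plot percent of control against dose with the spread of the replicates, so that readers can judge how small a change was detectable.
4. Report that ascorbate had the greater effect and that DHA changed live-cell number little. State the line, doses and times, because the conclusion extends only to those conditions.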